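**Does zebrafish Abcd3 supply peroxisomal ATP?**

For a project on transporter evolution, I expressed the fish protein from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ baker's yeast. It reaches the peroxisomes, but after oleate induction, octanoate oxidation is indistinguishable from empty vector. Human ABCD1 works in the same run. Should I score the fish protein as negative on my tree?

**Best answer:** Retest it after overnight growth on 2% ethanol, omitting fatty acids and Tween 80, alongside vector grown the same way. Octanoate oxidation will still be measurable.

Oleate feeding produces oleoyl-CoA, which masks human ABCD3, apparently by competing with ATP. Your protein may share that substrate preference. ABCD1 favours longer chains, so your control would miss the problem.

Applying this to fish is an extrapolation. Check whether a gain appears on ethanol and fades with added oleate, then confirm it with a peroxisomal ATP sensor before scoring.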